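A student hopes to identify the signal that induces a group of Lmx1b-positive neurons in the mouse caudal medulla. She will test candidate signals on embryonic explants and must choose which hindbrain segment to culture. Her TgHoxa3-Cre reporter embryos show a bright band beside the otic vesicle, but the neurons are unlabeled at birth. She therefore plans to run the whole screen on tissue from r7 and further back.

**1. Why might her explants lack the right progenitors?**

They exclude caudal r6, which she has never tested. TgHoxa3-Cre reaches only r5 and rostral r6, and a bright band says nothing about completeness. If the neurons arise in the missed portion, she could screen every signal on the wrong tissue.

**2. What should she do before choosing?**

She should retest with MafB-Cre, which also reaches caudal r6, alongside separate TgHoxa3-Cre and Egr2-Cre crosses to an identical reporter. Since the boundaries have only modest support, she should measure them around E11.5 relative to the Egr2-Cre r5 stripe. For each mouse, she then divides the group's reporter-labeled Lmx1b cells by its total Lmx1b cells and checks that late Cre expression does not explain the label.

**3. How do the outcomes determine the dissection?**

Three positive drivers direct her to r5. If only Egr2-Cre is negative, she should take rostral r6. If only MafB-Cre is positive, caudal r6 is the best candidate. Leaving out r5/r6 is warranted only when MafB-Cre is negative and its full coverage is confirmed.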